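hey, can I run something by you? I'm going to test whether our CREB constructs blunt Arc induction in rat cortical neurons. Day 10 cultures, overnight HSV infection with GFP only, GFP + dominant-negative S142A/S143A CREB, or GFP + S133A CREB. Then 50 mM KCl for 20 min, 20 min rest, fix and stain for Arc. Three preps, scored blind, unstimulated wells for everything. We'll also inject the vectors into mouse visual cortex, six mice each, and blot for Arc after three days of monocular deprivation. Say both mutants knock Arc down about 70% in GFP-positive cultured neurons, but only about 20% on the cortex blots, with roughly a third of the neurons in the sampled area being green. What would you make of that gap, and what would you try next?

My first thought is that the two measurements count different cells. In culture I'm scoring only green neurons, whereas the blot pools infected and uninfected ones. If a third of the neurons lose 70% of their Arc, the total falls by about 23%, very close to the observed 20%. That assumes green neurons would otherwise contribute their share of Arc, which is reasonable as a rough estimate.

Could the mutants really be weaker in cortex, given the different stimulus and HSV expression fading over days? Possibly, but working backwards gives about 60% suppression per infected neuron, and a blot can hardly distinguish that from 70%. There is little left to explain.

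I also wonder whether S142A/S143A works by disturbing phosphorylation at nearby S133. It would have to impair that substantially to mimic S133A, and these substitutions leave the immediate kinase recognition motif intact, so I don't think that's the likeliest explanation. It would affect which site gets the credit, but wouldn't explain a gap that both mutants share.

So I'd read the gap as dilution by uninfected cells, consistent with similar suppression in both settings. Next I'd stain visual cortex sections for Arc and a neuronal marker after the same deprivation, comparing green neurons with nongreen neighbours and GFP-only controls in matched layers and eye-input zones. I'd expect roughly 60–70% less Arc in mutant-expressing neurons and little change in their neighbours. Before claiming an independent role for S142/S143, I'd also check S133 phosphorylation on the double mutant after KCl.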